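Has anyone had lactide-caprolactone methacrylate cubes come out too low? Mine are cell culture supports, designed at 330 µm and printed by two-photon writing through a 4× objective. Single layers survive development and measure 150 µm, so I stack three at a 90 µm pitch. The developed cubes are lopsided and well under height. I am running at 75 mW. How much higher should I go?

Leave the power alone and bring the layers closer. In this kind of setup, expect a usable pitch near a fifth of the single-layer height, since nominally overlapping layers can give way during development. More power adds height without restoring integrity, and slowing the scan is unlikely to help. That fraction is only a rough guide, so develop full-size cubes at pitches of 10–100 µm, every 10 µm, and examine them side-on. Keep the widest that reliably comes out square and near 330 µm, then win back time with faster scans.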